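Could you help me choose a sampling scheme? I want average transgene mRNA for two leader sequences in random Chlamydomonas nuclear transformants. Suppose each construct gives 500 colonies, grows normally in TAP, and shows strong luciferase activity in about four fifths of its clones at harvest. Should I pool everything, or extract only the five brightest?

Pooling blends active and inactive members, which causes trouble when the active ones are so rare that background takes over. That is the likely reason why RT-qPCR sometimes misses construct differences in Chlamydomonas pools. Findings differ among labs, so the fraction expressing is the thing to check, and your supposition already supplies it.

With four fifths expressing in both groups, there is very little dilution. Taking the brightest five would also sacrifice the average that you want.

Pool everything, prepare DNase-treated RNA, and run your usual controls. Replicate with independent transformations, and report 2^(−ΔΔCq) together with the fraction expressing.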